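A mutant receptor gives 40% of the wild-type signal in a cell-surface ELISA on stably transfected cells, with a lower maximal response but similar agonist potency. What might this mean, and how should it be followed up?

The simplest explanation is that fewer receptors reach the surface but signal normally. With little receptor reserve, that lowers the maximum while barely changing potency. Impaired coupling remains possible, as does a difference between stable lines unrelated to the mutation. Uncloned pools, even Flp-In, can contain antibiotic-resistant cells with undetectable receptor, so 40% could also mean fewer expressing cells. Check both lines' distributions by surface staining and flow cytometry against parental cells.

The most useful follow-up is to titrate wild-type DNA in transient transfections and plot maximal response against surface expression, testing the mutant alongside. A mutant on the wild-type curve has an expression defect, while one below it also signals poorly.

Compare intact and permeabilised cells by ELISA too. Normal total receptor suggests intracellular retention or increased internalisation, whereas a low total suggests reduced synthesis or faster degradation. Confirm this in independent clones or pools, and use antagonist saturation binding if the mutation could affect the antibody's epitope.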